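A confirmation is weak whenever it can be misled in the same way as the original test. In flies, two methods of disabling a gene may both cause sickness even though inherited loss is harmless. Many injuries sicken flies, so the match possibly comes from separate side effects.

In neurons, two blockers may both suggest that no calcium enters from outside, if only cell bodies are watched. Entry probably occurs on the branches, and measuring total uptake reveals it. Both mistakes persist until the kind of evidence changes.

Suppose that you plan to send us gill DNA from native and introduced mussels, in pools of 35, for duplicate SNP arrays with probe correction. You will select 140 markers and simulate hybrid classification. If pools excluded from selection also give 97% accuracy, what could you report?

Both figures would depend on reading frequencies from mixtures, so their agreement leaves that step untested. The excluded pools amount to another blocker viewed in the cell body. Individual genotypes supply the different evidence, as inherited mutants do for flies. In salmon, corrected pools can inflate Fst, possibly through undetected rare alleles. We would suspect optimism in mussels too, although the evidence is narrow.

Report the figure as provisional, because holdouts would share any pooling bias. Send some animals for both individual and pooled typing, preferably not calibration animals, and compare Fst against one reference. Substitute 0.025 and 0.975 for pooled zeros and ones. Move each pooled frequency toward the other population using one-sided beta draws, initially with concentration 200. Check that panel Fst declines by at least any inflation found, and quote the accuracy simulated from those frequencies.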